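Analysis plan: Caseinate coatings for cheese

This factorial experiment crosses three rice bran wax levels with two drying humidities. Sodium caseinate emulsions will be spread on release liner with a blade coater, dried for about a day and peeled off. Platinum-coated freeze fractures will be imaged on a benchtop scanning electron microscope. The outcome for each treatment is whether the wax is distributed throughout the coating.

We will classify treatments using lipid-stained sections and images of both surfaces. Wax will receive Sudan III before emulsification, and cross-sections will be examined by light microscopy at about 200× beside wax-free controls. Air and liner faces will each be surveyed for deposits by electron microscopy. Fractures mainly record topography, so they can show globules in a seamless matrix despite wax accumulating on both faces. Dye bands plus globules will count as partly stratified. "Dispersed" will require color throughout and agreement from both surfaces. Because evidence for overlooked layers is narrow, neither outcome will be presumed.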